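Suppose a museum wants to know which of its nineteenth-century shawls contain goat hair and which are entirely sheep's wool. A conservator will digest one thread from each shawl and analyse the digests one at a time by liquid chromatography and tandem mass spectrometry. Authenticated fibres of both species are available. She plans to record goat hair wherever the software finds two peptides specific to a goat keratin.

**1. What about keratins should make her pause?**

They form a large family of very similar proteins. In such families, peptides assigned to just one member can appear in samples that lack its gene. This happens with a snake venom metalloproteinase, which a two-peptide rule would wrongly call present. Some knockouts in other families give no unique peptides, so she needs to find out how her keratin behaves.

**2. How should she find out, and then score the threads?**

She should run the goat reference, her normal washes, and then pure sheep's wool, which supplies the related keratins. References and shawls must be searched with identical settings and with match-between-runs off, so that identifications are not transferred between files. If the wool gives no goat-specific peptides, her original rule may suffice.

If it gives some, their coverage and abundance define the background. She should remove from the target sequence all stretches shared with relatives or never detected in any sample, calculate the fraction of the remainder covered in each thread, and compare the abundance of the same peptides across threads. Only threads clearly above background count as positive. Scattered, faint peptides indicate probable absence, though a very small amount of goat hair could look the same.

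She should repeat the analysis for an abundant keratin expected in every thread, so that a poor sample is not mistaken for a negative. Representative and borderline calls need an independent test, such as DNA where it survives.

**3. Could she score the threads the same way after pooling them with tandem mass tags?**

No. In a batch mixing positives and negatives, an absent protein can show almost every peptide detected in that batch. She would have to compare intensities with pure wool channels in the same batch and confirm independently. Having no need to pool, she should keep separate injections and run the two references before cutting any shawl.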